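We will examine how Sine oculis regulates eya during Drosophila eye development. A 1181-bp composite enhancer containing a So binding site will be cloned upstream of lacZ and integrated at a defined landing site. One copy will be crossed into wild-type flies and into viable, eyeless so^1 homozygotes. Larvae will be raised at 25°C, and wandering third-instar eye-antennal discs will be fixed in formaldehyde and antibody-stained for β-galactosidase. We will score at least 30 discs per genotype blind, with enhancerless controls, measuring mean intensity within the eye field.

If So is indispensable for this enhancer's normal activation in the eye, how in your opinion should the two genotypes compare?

Wild-type discs should show clear β-galactosidase staining in the eye field, whereas so^1 discs should show little or none, approaching the enhancerless controls.

Because so^1 flies are viable, one might suspect that enough So remains to activate the reporter. However, so^1 is a regulatory mutation that removes expression from the developing eye field while sparing essential expression elsewhere. So is a nuclear factor, so protein in other tissues cannot supply these cells, and residual activity is unlikely to hide a true requirement.

The shared landing site and copy number make the intensities comparable. Strong staining in the smaller mutant eye field would therefore argue that So is not indispensable for activating this enhancer.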